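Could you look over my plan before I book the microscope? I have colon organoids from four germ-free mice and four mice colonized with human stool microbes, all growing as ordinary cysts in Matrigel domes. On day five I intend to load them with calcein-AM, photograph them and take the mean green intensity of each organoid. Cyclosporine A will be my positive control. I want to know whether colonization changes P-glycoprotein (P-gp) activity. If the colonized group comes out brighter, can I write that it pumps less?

No, that comparison cannot give you even the direction of a P-gp difference. Colon organoids from mice colonized with human microbes do look brighter than germ-free ones, yet colon tissue from colonized mice has more P-gp transcripts and more P-gp staining, especially apically.

Two things separate brightness from pumping. Calcein-AM fluoresces only after esterases cleave it, so your signal also depends on loading and hydrolysis. Colonization raises carboxylesterase 2 transcripts in colon tissue, and faster hydrolysis might mask greater efflux. However, the tissue differences could fade in culture, leaving size, dye access or truly lower efflux to explain the gap. In addition, Matrigel organoids are usually apical-in. Their P-gp faces a closed lumen and pumps into the object you photograph, so more pumping need not dim it.

Here is how to proceed.

1. Split each line between vehicle and a saturating dose of a selective P-gp inhibitor. Cyclosporine A is not selective, and although it brightens both groups, that does not validate a comparison between them.

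2. Load all four conditions alike and image them with identical settings.

3. Calculate the gap, colonized minus germ-free, once with vehicle and once with inhibitor. If a gap persists under inhibition, something besides P-gp contributes.

4. For a functional answer, try growing monolayers from your organoids and measuring transport of rhodamine 123, which needs no activation. Run it with and without the inhibitor, and compare the inhibitor-sensitive portion between groups. This is a starting point that you should expect to adjust.

5. Keep tissue expression separate from function in the write-up. More P-gp in the colon does not entitle you to claim more activity in the organoids.

For the images you are about to take, report which group is brighter, state that the measurement cannot separate hydrolysis from efflux, and give the difference in P-gp activity as unknown.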